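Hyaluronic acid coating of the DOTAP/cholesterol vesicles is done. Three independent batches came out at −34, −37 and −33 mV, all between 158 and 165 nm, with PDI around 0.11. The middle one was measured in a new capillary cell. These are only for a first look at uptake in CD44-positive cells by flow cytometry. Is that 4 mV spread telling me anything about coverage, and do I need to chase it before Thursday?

No, a 4 mV spread is ordinary scatter for zeta measurements, and you don't need to chase it. A new cell alone could shift the reading that much. Charge reversal, matching sizes and low PDI all point to a reproducible coating. Zeta levels off once the surface is mostly covered, so it wouldn't resolve small coverage differences anyway.

Before Thursday, I'd spend the time on these:

1. Check size after an hour in your assay medium at 37 °C.
2. Plan a competition control, pretreating cells with 5 to 10 mg/mL free HA for an hour, to test CD44 involvement.
3. Compare fluorescence across the batches so that labelling differences don't look like uptake differences, then run all three as separate replicates.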